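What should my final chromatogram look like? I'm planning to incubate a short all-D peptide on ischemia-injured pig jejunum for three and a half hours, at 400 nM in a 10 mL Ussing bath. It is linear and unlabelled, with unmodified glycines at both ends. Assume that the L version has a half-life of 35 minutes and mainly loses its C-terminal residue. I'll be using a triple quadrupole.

Any prediction depends on how completely your modification disables the process it targets. Measures of this kind often leave a fraction of the activity, and given enough catalyst or time, that fraction does a lot. Sediment researchers meet this with octyne, which is supposed to stop ammonia-oxidizing bacteria but can leave them making nitrate that gets attributed to archaea.

In your bath, the unfinished job is protection from brush-border peptidases. Glycine has no handedness, so your terminal residues are the same as in the L version, and the D-residues beside them may not prevent their removal. Expecting a nearly undiminished parent peak could put you out severalfold.

The working figure for this kind of peptide is only about twice the L half-life. Seventy minutes gives three half-lives, so expect around 50 nM, and allow for roughly 6 to 140 nM. The largest fragment may also change, to the one lacking a single N-terminal glycine. Set transitions for both singly trimmed products and the doubly trimmed one, and calibrate from 4 nM to above 400 nM.

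The evidence is thin and other labs' experience varies, so check with samples at 0, 20, 45, 90 and 140 minutes. Plot the natural log of concentration against time, take −0.693/slope as the half-life if the plot is straight, and confirm that fragments appear as the parent declines.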